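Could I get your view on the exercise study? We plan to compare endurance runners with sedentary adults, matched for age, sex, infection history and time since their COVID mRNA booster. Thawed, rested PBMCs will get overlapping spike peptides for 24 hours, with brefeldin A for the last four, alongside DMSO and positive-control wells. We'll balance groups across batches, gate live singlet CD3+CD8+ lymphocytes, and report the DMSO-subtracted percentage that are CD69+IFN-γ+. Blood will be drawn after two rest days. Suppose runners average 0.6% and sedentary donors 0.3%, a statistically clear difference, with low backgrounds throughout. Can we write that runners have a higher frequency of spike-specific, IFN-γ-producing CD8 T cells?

Your matching and batch balancing address the main sampling and technical differences, and two rest days should remove the acute redistribution of lymphocytes after exercise. The measured difference is credible. Calling it spike-specific, however, assumes that the counted cells recognized the peptides themselves.

Your cultures have twenty hours of free secretion before brefeldin A goes in. During that time, truly specific CD4 and CD8 cells can release cytokines and activate monocytes, which can supply IL-12, IL-15 and IL-18. These can induce both CD69 and IFN-γ in unrelated memory CD8 cells and especially MAIT cells, many of which fall inside your gate. Low DMSO backgrounds do not exclude this, because the cascade starts only when peptide is present. The positive control does not distinguish the two routes either.

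The possible size matters here. If MAIT cells were 5% of CD8 cells, activation of an extra 6% of them would supply your entire 0.3-point difference. Runners could therefore have the same frequency of spike-specific CD8 cells but more cytokine-responsive cells, or stronger CD4 or monocyte help. I don't know that they do, but training could plausibly affect any of these, and your matching does not control them.

Bystander activation is thus a real enough risk that I would not use that sentence on these data alone. You can write that runners had a higher frequency of CD69+IFN-γ+ CD8 T cells after 24 hours of spike-peptide stimulation. To claim specificity, confirm the difference on spare aliquots in a six-hour stimulation with brefeldin A present from the start, which largely shuts off the cytokine relay.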